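# Cross-check KBr thermometry near room temperature

When you extract temperature slopes or activation energies from magic-angle spinning NMR, a calibration can follow the set points and still disagree with another thermometer. With external KBr in a 1.3 mm probe at 700 MHz and set points of 263–283 K, the ⁷⁹Br T1 and chemical shift thermometers can disagree by about 10 K. The inconsistency appears at both 10 and 60 kHz spinning. T1 can also give a temperature span about half again as large as the shift does, even while matching the set-point span. Using either alone hides a discrepancy that can carry into your slopes. Results differ between labs, so check your own probe.

Over this 20 K set-point change, neat methanol at 60 kHz reads roughly 300–315 K, with a span within about 1 K of the shift's. That makes T1 the likely outlier, though not an established one, since methanol also means a different sample and run. Comparing all three under matched conditions will settle which spans agree.

The cause is unknown. One possible explanation is that T1 changes little near 300 K, so small measurement errors become large temperature errors, although a constant percentage error would barely change the span. Alternatively, the trouble may be a local problem with referencing, field drift or equilibration.

Measure KBr T1 and shift back to back at three equilibrated set points, at both slow and working spinning rates. Anchor the shift at a known temperature independently of T1, and repeat the first point to detect drift. Compare absolute temperatures and spans separately, because agreement on one does not establish the other.

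If they disagree, recheck the referencing and T1 fits, then run neat methanol with the same probe, set points, spinning rate and gas flow. Use T = 409.0 − 36.54Δ − 21.85Δ², with T in kelvin and Δ the hydroxyl–methyl separation in ppm. Methanol is a cross-check, and a matching span does not confirm its absolute temperatures.

Don't assume that these discrepancies carry over to other probes, fields or temperature ranges, or use them as corrections. One thermometer is still enough to rank runs from colder to warmer, or to compare runs with the same probe, set point, spinning, gas flow and radiofrequency heating.

If the two KBr readings agree in both absolute temperature and span within the precision you need, keep your usual calibration. Otherwise, take the span that methanol supports as your first working choice, and report the disagreement. If no two methods agree, calculate your result on each scale and report the range.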